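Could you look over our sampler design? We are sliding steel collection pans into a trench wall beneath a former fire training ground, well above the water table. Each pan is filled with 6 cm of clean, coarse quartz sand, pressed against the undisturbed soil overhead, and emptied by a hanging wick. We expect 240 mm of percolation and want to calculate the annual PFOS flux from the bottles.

Change the filling first. The wick drains the sand, creating air-water interfaces that retain PFOS. Each centimetre can delay breakthrough by roughly 65 mm of drainage, so your pans could need 390 mm, more than the whole year supplies.

Omit the sand, or thin it until the delay is below about 24 mm, a tenth of your drainage. The estimate could be wrong severalfold, so compare PFOS and bromide breakthrough through a complete sampler, wick included, at realistic unsaturated flow. Afterwards, extract the wick and any filling with their pore water, and count that PFOS as leached.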